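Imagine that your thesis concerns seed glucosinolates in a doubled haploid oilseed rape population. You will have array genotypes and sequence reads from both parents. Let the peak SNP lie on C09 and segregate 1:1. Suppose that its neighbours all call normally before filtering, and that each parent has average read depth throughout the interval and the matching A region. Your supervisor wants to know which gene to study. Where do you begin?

Begin by asking whether there are two alleles to compare. In this crop, the 1:1 ratio cannot tell you that. There is a known case in which a piece of C05 has been replaced by a duplicate from A05, and a SNP assigned to the missing piece still segregates perfectly well. Someone trusting that marker alone would hunt for sequence differences in genes that one parent does not have.

What would give such a case away? Nearby markers would fail as a group in one parent and about half the offspring. That parent would also have almost no reads over the C segment, and about twice the usual number over its A counterpart.

Now look at what you were given. The neighbours call normally, and no filter has hidden any failures. Both regions have average depth in both parents. The copies are all there, so you have no reason to search for junctions.

You therefore do the ordinary thing. Align the two parental versions of each gene in the interval, identify changes likely to affect protein or expression, and take the best supported candidate to your supervisor.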